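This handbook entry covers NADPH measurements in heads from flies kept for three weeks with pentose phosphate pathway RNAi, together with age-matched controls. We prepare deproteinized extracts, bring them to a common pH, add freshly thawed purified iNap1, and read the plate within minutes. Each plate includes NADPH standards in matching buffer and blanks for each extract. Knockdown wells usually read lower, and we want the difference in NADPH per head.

1. Treat the lower readings as lower NADPH. Sensors can go dark after days or weeks inside redox-impaired tissue, but this protein is added fresh to extracts, so the ordinary calibration applies.

2. Subtract each extract's blank, because head extracts have their own fluorescence.

3. Interpolate from the standard curve, diluting samples into its responsive range, because binding saturates at high NADPH.

4. Multiply by dilution factor and extract volume, then divide by head count, so that preparations are comparable.

5. Compare genotypes across independent extracts, because repeated wells capture only technical variation.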